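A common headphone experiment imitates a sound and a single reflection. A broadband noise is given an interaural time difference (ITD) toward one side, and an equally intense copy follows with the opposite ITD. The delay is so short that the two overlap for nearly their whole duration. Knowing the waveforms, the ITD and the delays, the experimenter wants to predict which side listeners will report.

Begin with level differences across the entire spectrum. For delay D and ITD magnitude T, plot 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other against frequency f. If D equals T, the lag-side ear is never weaker, so predict the lag. At longer delays the stronger ear alternates across frequency, so predict the lead.

It is tempting to let levels at 500–750 Hz decide, since long-term interaural phase is neutral. Yet that band can strongly favor the lag while listeners choose the lead. Alternating level differences appear to exert little net pull, and averaging conceals momentary ITDs that tend toward the lead whenever a cochlear band's envelope rises.

To estimate this bias, pass each ear's mixture through gammatone filters covering 0.2–1.5 kHz and extract Hilbert envelopes and phases. Standardize each envelope's slope over the overlap to obtain z. Weight each instantaneous ITD (interaural phase divided by 2πf) by the product of both ears' 1/(1+exp(−z)), and inspect the histogram's shift across bands and about 100 tokens. This mechanism is plausible but unproven, and clicks or narrowband sounds need their own listening tests.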